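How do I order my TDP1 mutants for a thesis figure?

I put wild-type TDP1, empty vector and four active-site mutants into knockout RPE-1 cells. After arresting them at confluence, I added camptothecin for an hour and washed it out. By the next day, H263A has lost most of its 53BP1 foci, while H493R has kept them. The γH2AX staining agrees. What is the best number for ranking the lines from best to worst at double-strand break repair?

Most people would use the percentage of foci remaining, but that assumes every mutant flags its breaks equally well. Both your markers belong to one pathway and can vanish together from unrepaired DNA. H263A could really be worse than H493R.

Get the number from neutral comets on all six lines, especially H263A. Pilot from 25 µM camptothecin for one hour to find unsaturated tails. Sample before treatment, at washout and after 24 serum-free hours, with vehicle controls and parallel foci. Keep apoptotic-looking comets out of the means and report them separately.

Subtract control from treated mean tail moment in each of three or more independent experiments. Rank on the 24-hour excess, give its ratio to the washout excess, and allow ties. Where foci disappear but tails remain, look for fragments by premature chromosome condensation. Compare H263A with empty vector too, because a dead enzyme may obstruct backup repair.

Evidence for such reversals is narrow and their mechanism is untested, so match doses between assays and check expression in your own lines.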